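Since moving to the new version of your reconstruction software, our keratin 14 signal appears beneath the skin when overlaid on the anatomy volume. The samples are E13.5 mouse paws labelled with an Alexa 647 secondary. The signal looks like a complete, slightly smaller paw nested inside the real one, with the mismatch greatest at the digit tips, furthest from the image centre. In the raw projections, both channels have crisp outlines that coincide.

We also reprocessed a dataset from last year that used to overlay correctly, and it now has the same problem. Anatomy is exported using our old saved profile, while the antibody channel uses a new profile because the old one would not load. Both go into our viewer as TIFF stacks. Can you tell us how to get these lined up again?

Your new profile is most likely exporting the antibody channel at a different voxel size. A mismatch that grows from the centre indicates scaling, and the matching projections and last year's dataset put the fault after acquisition. TIFF stacks often lose their calibration, so the viewer may draw coarser voxels at the anatomy's spacing, shrinking the paw.

1. Open both stacks in Fiji and compare their dimensions and voxel sizes under Image Properties. Measure the same landmark distances in voxels along all three axes.
2. If the paw spans fewer voxels in the antibody stack, compare the profiles for binning, downsampling, output size and pixel size. Duplicate the new profile and reconstruct both channels with identical geometry, changing only the intensity settings.
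3. If the spans match, the calibration is wrong or being misread. Enter the same correct voxel size for both in the viewer, including slice spacing.
4. If identical settings still disagree, scale the antibody volume about the image centre by the anatomy distance divided by the antibody distance, and send us both profiles and reconstruction logs. Avoid nonrigid registration, which could distort real expression.

Test the fix on last year's dataset, where keratin 14 should return to the surface, including the digit tips. Then save the shared profile and recheck any measurements made since the update, because a 5% length error becomes roughly 15% in volume.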